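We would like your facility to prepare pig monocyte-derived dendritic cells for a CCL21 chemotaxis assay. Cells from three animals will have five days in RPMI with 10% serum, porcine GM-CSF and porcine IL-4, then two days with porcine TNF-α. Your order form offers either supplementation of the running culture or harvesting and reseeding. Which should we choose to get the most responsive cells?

Supplementation would carry the differentiation factors through into maturation. Such factors don't fall silent once their work is done, and one that establishes an immature state may also help to keep cells there.

Our candidate is IL-4. In human cultures matured with TNF-α alone, it reduces T cell stimulation, chemotaxis and CCR7, the receptor for CCL21. For pigs this is only a suspicion, but if it holds, supplementation would make your cells seem inherently poor migrators.

Choose reseeding, and request a full IL-4 washout, since human CCR7 is sensitive to as little as 1 ng/mL. We will harvest the cells with their supernatant, centrifuge, and rinse three times in a large excess of unsupplemented RPMI. Starting from the human recipe, we will give them 48 hours in 10% serum with 1000 U/mL GM-CSF and 20 ng/mL TNF-α. For this first order, we will also mature a portion from each pig with IL-4. Subtract each preparation's migration without chemokine, and keep the washout if it gives the higher net response.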